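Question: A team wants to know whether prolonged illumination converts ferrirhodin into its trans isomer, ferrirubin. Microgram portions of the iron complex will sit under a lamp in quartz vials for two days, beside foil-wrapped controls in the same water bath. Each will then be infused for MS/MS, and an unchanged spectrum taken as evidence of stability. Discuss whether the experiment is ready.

Model answer: Heating by the lamp is controlled for, because both sets share a bath. The weakness lies in inferring stability from an unchanged signal. If starting material and product respond alike in the form analysed, a reaction can go unseen.

Ferrirhodin and ferrirubin have identical masses and similar fragmentation, so even full conversion might be reported as stability.

Their protonated, metal-free ligands fragment differently, by a mechanism not yet understood. After illumination, the team should therefore remove iron from samples and controls alike, piloting the step on a portion. This takes excess 8-hydroxyquinoline at 60 °C for 30 minutes, five chloroform extractions, and C18 desalting of the aqueous phase.

On fragmenting m/z 958.47, the controls should mainly show the cis series of 112.052 Da acyl losses. Strong expulsion of internal hydroxyornithine (130.074 Da), with all three acyl groups kept, would indicate trans. Partly converted molecules are untested, so an intermediate pattern, or any claim to exclude slight conversion, requires standards.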